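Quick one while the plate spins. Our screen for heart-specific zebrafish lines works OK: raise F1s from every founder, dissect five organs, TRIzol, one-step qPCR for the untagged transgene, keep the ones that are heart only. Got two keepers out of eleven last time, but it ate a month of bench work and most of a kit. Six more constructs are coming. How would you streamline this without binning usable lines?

I'd move the first screen to whole-mount in situ hybridisation on F1 embryos and save adult qPCR for the finalists. It works on an untagged transgene, shows the whole animal in about three days, and tells you which families to raise.

Outcross each founder and fix 50 to 100 embryos at 48 to 72 hpf, adding 0.003% PTU from about 24 hpf to block pigment. Keep untreated siblings growing. Use a DIG probe of roughly 0.5 to 1 kb against transgene-specific sequence, ideally a transcribed region shared by all six constructs. Run wild types and your two keepers first, plus an old reject if you have one, to check that the embryo result predicts the adult one.

To avoid losing good lines, remember that founder germlines are mosaic, so a few stained hearts in a clutch count as a hit. If a clutch is blank, PCR some siblings to separate poor transmission from no expression, and retain carriers if the promoter might switch on late. Mixed patterns often mean several insertions, so a founder with strong heart expression and some ectopic signal may yield a clean line after outcrossing. Only bin those with consistently broad expression.

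Embryos can't exclude adult leakiness, so test about three carriers per finalist. Start with heart against a pool of the other four organs, bearing in mind that pooling dilutes a weak leak, and do the full panel on the lines you'll keep. Use DNase and no-RT controls, and set a cutoff relative to heart, say below 1%, since demanding blank wells can reject usable lines. Two-step RT-qPCR is usually cheaper, too.

Both formats normally detect either RNA strand, so an apparent leak might be antisense RNA. If a finalist fails only on qPCR, check before binning it by repeating the RT with just the reverse primer, which copies sense RNA, alongside a no-primer control for self-priming.

If the constructs can still be changed, a 2A-linked fluorescent protein is quicker still because you can screen live, provided your protein tolerates the residual peptide. A separate heart marker cassette only identifies carriers and won't report where your transgene is expressed.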